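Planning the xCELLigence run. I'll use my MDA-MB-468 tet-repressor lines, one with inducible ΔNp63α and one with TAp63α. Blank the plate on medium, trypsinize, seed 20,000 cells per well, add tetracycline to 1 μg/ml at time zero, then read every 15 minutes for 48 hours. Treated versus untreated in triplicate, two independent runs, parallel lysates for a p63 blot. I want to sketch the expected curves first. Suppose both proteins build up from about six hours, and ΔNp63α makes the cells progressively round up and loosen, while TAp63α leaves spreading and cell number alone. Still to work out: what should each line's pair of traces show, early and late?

Let's put time along the bottom and cell index up the side, remembering that impedance reflects how much electrode the cells cover and how tightly they sit on it. We start near zero, and the signal climbs over the first few hours as cells settle, attach and spread. Since p63 only builds up from about six hours, much of that rise happens before either protein can act.

Could tetracycline itself separate the traces? It can inhibit mitochondrial translation and slow growth, but 1 μg/ml is only about 2 μM, a routine induction dose below those that usually cause marked effects within two days. It would have to reduce coverage or adhesion substantially to rival visible rounding, which is unlikely. We also have a useful check, because a general drug effect should separate the TAp63α pair too.

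We might also wonder whether crowding hides the difference. Assuming a 96-well format, 20,000 cells on roughly 0.2 square centimetres is fairly dense, so the controls may level off before 48 hours. But rounding and loosening open current paths even in a full layer, so we would still see the loss.

For ΔNp63α, we draw treated and untreated traces rising together for the first six hours and probably somewhat longer, since the protein needs time to change adhesion. From roughly 10 to 24 hours, we let the treated trace bend below its control, flatten and probably decline, with the gap widening towards 48 hours while the untreated trace climbs or plateaus. That fall need not mean fewer cells, because weaker contact is enough. For TAp63α, we draw the two traces together throughout, through attachment, growth and any plateau, even though the blot shows induction. The two lines may reach different absolute heights, so we judge each against its own untreated partner.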